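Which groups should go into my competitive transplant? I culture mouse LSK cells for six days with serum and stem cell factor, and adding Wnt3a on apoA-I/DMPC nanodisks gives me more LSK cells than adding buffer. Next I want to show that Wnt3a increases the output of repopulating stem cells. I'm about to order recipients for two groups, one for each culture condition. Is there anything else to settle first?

Plan a third group that receives cells grown with empty disks. The particles alone can boost total cells and absolute LSK numbers, so better engraftment in your current design could come from Wnt3a, its carrier or both. A negative β-catenin assay would not excuse leaving this group out, since the disks can promote growth without that signal.

The carrier effect has little independent confirmation, so check it in culture before committing animals. Run buffer, empty and loaded conditions from each of several sorts. Keep disk lipids, lipid and apoA-I doses, leftover detergent and feeding equivalent. Obtain LSK numbers by multiplying live counts by the LSK share of live cells, then calculate empty over buffer and loaded over empty within each sort. The second ratio is Wnt3a's added effect, and it may be smaller than the gain you are planning around.

For the transplant, give each recipient the progeny of the same number of starting cells, with a fixed competitor dose. Compare long-term multilineage engraftment between loaded and empty groups. Extra LSK cells alone do not establish extra functional stem cells.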